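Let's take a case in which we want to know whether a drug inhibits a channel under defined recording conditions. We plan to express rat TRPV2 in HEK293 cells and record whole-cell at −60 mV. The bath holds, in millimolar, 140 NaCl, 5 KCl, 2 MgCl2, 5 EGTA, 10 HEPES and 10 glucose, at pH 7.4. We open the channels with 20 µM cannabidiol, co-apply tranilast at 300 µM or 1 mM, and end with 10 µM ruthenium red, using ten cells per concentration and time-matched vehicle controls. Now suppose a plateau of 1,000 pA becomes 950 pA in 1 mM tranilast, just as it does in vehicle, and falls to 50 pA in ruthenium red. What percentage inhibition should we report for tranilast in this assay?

We first separate what the drug does from what would have happened anyway. The current falls from 1,000 to 950 pA in tranilast, a loss of 5%, but it falls by the same amount over the same time in vehicle. That loss is therefore attributable to rundown or the solvent.

Ruthenium red leaves only 50 pA, which shows that our perfusion works and that we can detect a block. If we treat this remainder as leak and subtract it, the sensitive current is 950 pA at the plateau and 900 pA after either tranilast or vehicle. The fraction remaining is about 0.947 in both groups.

We might wonder whether the bath, with EGTA and no added calcium, hides an inhibition that needs extracellular calcium. That would matter if we were claiming that tranilast is inactive under all physiological conditions. Here we are asking what it does in this defined solution, and any action in another solution cannot change that number. Omitting calcium also limits desensitisation, helping to provide the steady plateau against which we measure block.

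We calculate inhibition as 100 × (1 − fraction remaining in drug ÷ fraction remaining in vehicle), which gives 100 × (1 − 0.947 ÷ 0.947). Alongside the recording conditions and a confidence interval from the individual cells, we report 0% vehicle-corrected inhibition by 1 mM tranilast.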